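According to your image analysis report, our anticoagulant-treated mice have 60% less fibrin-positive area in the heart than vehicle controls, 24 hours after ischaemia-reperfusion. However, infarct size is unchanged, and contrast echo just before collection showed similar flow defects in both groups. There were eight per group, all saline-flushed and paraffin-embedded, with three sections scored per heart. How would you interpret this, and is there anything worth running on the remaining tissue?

Taking the 60% at face value, my best reading is that the drug reduced fibrin, but fibrin wasn't the main limit on reflow or muscle survival. Echo and infarct size agree, and neutrophils, platelets and swelling can all obstruct capillaries despite anticoagulation.

Alternatively, the difference is inflated, because flushing removes looser clots from treated hearts or the antibody also detects fibrinogen leaking into dead myocytes. You could also have missed modest protection, since eight per group reliably detects only about 1.5 standard deviations. Check the confidence intervals, using one value per mouse.

On adjacent sections, I'd run these in order:

- Co-stain fibrin and CD31, scoring inside and outside vessels separately. A mainly extravascular reduction would explain the unchanged flow.
- Stain for Ly6G and CD42b. Similar capillary plugging in both groups would support neutrophil or platelet obstruction.
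- Use H&E and TER-119 to look for haemorrhage, which could offset a benefit. It's too early for Perls' stain.

Score blind at five or six matched levels, separating core, border and remote muscle, and normalise to infarct area.

If these show nothing, the blocks can't tell you which vessels were flowing. That needs a new cohort given intravenous fluorescent lectin five minutes before collection. To check for washout, immersion-fix some hearts from each group unflushed and see whether the difference shrinks. Use a fibrin-specific antibody and unflushed shams, since retained blood adds background. For now, report reduced fibrin staining in flushed hearts without detectable improvement in perfusion or infarct size.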